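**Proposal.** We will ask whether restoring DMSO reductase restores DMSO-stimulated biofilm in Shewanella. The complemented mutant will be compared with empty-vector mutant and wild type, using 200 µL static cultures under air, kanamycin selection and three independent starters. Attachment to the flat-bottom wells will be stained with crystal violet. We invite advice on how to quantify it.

**Review.** Each well will contain two populations with different reasons to respond. Whenever such populations share one figure, a marked effect in either gets flattened. Cell biologists see this when stressed cycling cells slip into a protective resting state: counting them with those still cycling makes rest appear less protective than it is.

Here DMSO acts mainly on the oxygen-starved bottom, whereas empty vector, for unknown reasons, can greatly increase the ring at the surface. Extracted together, these can make wild type and mutant indistinguishable despite a twofold effect, leaving no apparent defect to rescue.

Please add plasmid-free wild type and mutant, test all five strains with and without DMSO, and score both regions from photographs before extraction. If rings dominate or vary, try 50 µL of 30% acetic acid on the bottom alone for 15 minutes, covered and unshaken. Remove it for reading, then dissolve the wall stain in 250 µL, correcting both blanked readings for dilution and volume. This procedure is untested. A pilot should show cleared bottoms, intact rings and fractions that sum to parallel whole-well values. Failing that, quantify the bottoms by imaging.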